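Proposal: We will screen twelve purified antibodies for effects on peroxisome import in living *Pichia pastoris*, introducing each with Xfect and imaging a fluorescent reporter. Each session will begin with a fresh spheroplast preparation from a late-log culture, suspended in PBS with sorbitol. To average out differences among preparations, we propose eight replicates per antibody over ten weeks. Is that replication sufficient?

Review: Much of this replication is there to absorb noise from one preparatory step, and the step is there because an outer layer is presumed to keep large molecules out. Carriers sometimes defeat such expectations. When they do, the investigator pays twice, first to remove the layer and again to average away the consequences. In your screen, uneven wall digestion and osmotic stress could consume weeks and still hide a modest antibody effect.

Xfect delivers β-galactosidase, about three times the mass of an IgG, into intact *Saccharomyces cerevisiae* and *Candida utilis* roughly as well as into their spheroplasts. Other yeasts may behave differently and the passage is unexplained, so for *Pichia* this is grounds for a pilot.

Before fixing the replicate number, give intact cells and spheroplasts 4–5 µg of complexed, labelled antibody for an hour, and compare interior signal against peptide-free controls. Include intact cells at early and mid-log phase, each in PBS and in 10 mM MES, pH 6.0, with no salt. In *C. utilis*, harvesting below an OD600 of 1 and using MES yields between two and three times the enzyme activity of the standard PBS method. Confirm too that a cargo can act in the cytosol. If intact cells perform comparably, drop spheroplasting and calculate replication from their variance in the best buffer and growth phase.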